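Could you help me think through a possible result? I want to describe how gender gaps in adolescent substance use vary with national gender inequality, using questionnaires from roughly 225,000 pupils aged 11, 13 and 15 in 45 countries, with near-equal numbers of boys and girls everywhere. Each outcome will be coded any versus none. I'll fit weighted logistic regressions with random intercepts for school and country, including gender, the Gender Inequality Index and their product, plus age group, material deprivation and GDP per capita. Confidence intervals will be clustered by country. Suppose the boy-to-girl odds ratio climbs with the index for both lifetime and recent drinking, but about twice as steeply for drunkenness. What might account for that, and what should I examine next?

A plausible mechanism is that drunkenness involves two hurdles: drinking at all, then drinking enough to become intoxicated. If unequal societies restrict girls more at both, the gaps compound. For illustration, a drinking odds ratio rising from 1 to 1.5 across the index would correspond to drunkenness rising from 1 to about 2.25.

I would first ask whether your coding could create that difference. Any versus none loses information as drinking becomes common, and a fixed shift in underlying propensity gives larger log odds ratios for rarer outcomes. Taking rough prevalences of 35% for lifetime drinking, 20% for recent drinking and 5–15% for drunkenness, a normal threshold model inflates the drunkenness slope by only about 5–35%. You need 100%. Neither drinking measure should be near its ceiling overall, and their agreement despite different prevalences also argues against saturation.

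Reporting matters more where events run short. With about 2,500 pupils of each gender per country, 10% prevalence gives 250 cases each, but 1% among 11-year-olds gives only about eight. An extra percentage point of boasting by boys multiplies the odds ratio by roughly 1.1 at 10% prevalence and 1.5 at 2%. That could steepen your slope if it is concentrated in high-index countries with little drinking, but should have much less effect among 15-year-olds.

I would favour a real pattern in which gender norms constrain girls' intoxication more than their drinking, while treating the cause as a hypothesis. Next, plot predicted prevalences by gender and age to see whether girls' rates fall or boys' rise. Examine drunkenness among drinkers descriptively, repeat in 15-year-olds, and test the slope difference directly by resampling countries. Add a gender-by-GDP term and check regional influence, since adjusting for GDP alone does not separate wealth from inequality as an explanation of the gap.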